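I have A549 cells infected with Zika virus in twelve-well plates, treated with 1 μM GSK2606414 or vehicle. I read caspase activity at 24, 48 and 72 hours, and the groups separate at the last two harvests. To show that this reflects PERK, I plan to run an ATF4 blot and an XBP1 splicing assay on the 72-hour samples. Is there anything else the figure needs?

It needs PERK, phospho-IRE1α and total IRE1α blots from all three harvests. By 72 hours, ATF4 and spliced XBP1 have faded even with vehicle, although both sensors remain phosphorylated, so your planned assays would say little. Divide phospho-IRE1α by total and compare drug with vehicle at each harvest. Expect no change at 24 hours and a partial drop at 48 and 72, just when your phenotype appears. Support for this pattern is limited, so confirm it in three independent infections. Lowering the dose is unlikely to separate the effects. If both sensors respond, report both and test caspase activity after PERK depletion.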